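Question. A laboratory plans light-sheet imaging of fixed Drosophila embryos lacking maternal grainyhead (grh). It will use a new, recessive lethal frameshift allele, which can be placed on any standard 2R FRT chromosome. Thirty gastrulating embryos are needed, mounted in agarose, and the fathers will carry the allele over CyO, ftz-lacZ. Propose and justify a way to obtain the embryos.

Model answer. Germline clones require an engineered partner stock, which is normally presumed healthy apart from its marker. However, construction can damage unrelated functions, and that damage is then ascribed to the experiment. An inherited yeast deletion strain, for example, can grow slowly whichever enzyme rescues it, possibly because of earlier rearrangements, so that good enzymes appear mediocre.

The customary partner here is the common 2R ovoD chromosome. It is lethal over known grh alleles, probably because its insertion disrupts grh. The new allele will likely also yield no mothers, and might be discarded as faulty. An unshocked cross would settle this, since a third of adults should be non-balancer if the combination is viable.

Plan on FRT42D grh over FRT42D ubi-GFP, with hsFLP. Heat-shock larvae for one to two hours at 37°C, two days running. Mate the females to the GFP-free fathers and hand-select GFP-negative embryos before fixation. Absent lacZ stripes cannot identify zygotic mutants, because the reporter may go undetected without maternal grh, so validate another marker or report that genotype as unknown.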